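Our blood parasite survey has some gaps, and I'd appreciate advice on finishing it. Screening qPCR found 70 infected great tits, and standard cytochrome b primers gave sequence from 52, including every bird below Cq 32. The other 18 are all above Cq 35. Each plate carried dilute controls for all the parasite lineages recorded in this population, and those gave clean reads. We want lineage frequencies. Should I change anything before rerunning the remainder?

A quick verdict that the primers are missing a lineage would send you into a needless redesign. That problem arises when broad-range primers validated in one host group meet divergent lineages in another. Its signature is failure in strong positives, and it calls for a pool of short, lineage-matched pairs.

Here every strong sample worked, as did dilute controls for all your local lineages. Only samples near the detection limit failed, which is what scarce template produces.

Keep the standard primers. Rerun the 18 in triplicate, with more DNA if the reaction tolerates it, and re-extract where blood remains. Intersperse negative controls, because stray product matters greatly at these levels. Sequence any bands in both directions, inspect the traces for mixed infections, and match the reads to reference lineages.

Calculate frequencies among typed birds, with confidence intervals. List the others as screen-positive but untyped, and note that the lightest infections are underrepresented.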